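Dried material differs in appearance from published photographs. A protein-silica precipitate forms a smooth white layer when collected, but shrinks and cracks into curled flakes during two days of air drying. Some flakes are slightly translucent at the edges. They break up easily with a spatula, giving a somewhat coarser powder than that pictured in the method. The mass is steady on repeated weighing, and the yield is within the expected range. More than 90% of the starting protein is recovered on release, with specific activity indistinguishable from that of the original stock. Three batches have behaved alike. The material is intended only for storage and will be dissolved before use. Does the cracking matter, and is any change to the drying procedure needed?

The cracking doesn't matter, and I wouldn't change the drying. Wet silica precipitates hold a lot of water in very small pores, and as it evaporates, capillary forces pull the network together. The top of the layer dries first, so it curls and splits. Translucent edges are normal where the material is thin or densely packed, and the published powder was probably just ground more finely.

Your measurements are much better evidence than the appearance. More than 90% recovery with unchanged specific activity, across three batches, shows that the protein survives both drying and release.

Break the flakes up gently with the spatula and store them in a tightly closed vial. If you plan to weigh out portions, mix the powder first and note the protein content per milligram for each batch. Dry flakes tend to jump, so breaking them inside the vial or a fold of weighing paper saves material.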